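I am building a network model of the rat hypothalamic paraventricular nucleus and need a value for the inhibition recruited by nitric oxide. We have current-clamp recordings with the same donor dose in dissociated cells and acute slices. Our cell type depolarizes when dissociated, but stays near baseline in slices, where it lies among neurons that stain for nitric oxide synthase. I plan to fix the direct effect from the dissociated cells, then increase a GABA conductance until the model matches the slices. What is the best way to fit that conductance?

Those recordings cannot yet determine it. Your fit would assign the entire missing depolarization to GABA, although the stained neighbors may already supply enough nitric oxide (NO) to saturate the direct effect. The model could then match your traces using inhibition that does not exist, and it would mispredict what happens when NO falls.

Collect one more data set before fitting.

1. Treat some slices with NO synthase inhibitors and others with vehicle for the same duration. You could begin with the snail protocol of 1 mM L-NAME and 100 µM 7-nitroindazole for one to two hours, adjusting the time until any recovery plateaus.
2. Add your usual donor dose, which does not need the enzyme.
3. Compute ΔV = V(after) − V(before) from spike-free stretches at fixed times, such as 30 seconds and 3 minutes. Process the dissociated cells identically.
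4. Estimate mean ΔV in inhibited slices minus mean ΔV in vehicle slices, with a confidence interval.
5. Test whether the inhibitors, and separately an NO scavenger, make the starting potential more negative.

If the slice response climbs toward the dissociated value and the baseline falls, give the model a resting NO level and a saturating response. The donor's direct effect becomes f(resting + added) − f(resting), where f is the concentration-response curve. That difference can be near zero with no inhibition at all. Constrain any GABA term from separately recorded synaptic currents.

If the response stays absent, opposing input becomes more plausible, once you have examined drug access, incomplete enzyme block and changes caused by dissociation. Cadmium or low calcium would give an unreliable estimate of the direct term, since both can affect NO production and its target channels.

Support for this explanation comes from sparse snail data, and perfusion may clear NO from your slices. Include saturation only if your test supports it.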